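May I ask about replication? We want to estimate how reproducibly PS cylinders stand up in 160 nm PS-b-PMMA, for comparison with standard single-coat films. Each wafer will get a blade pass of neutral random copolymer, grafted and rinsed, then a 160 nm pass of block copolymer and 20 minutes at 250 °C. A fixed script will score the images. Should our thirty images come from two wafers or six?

Subjective scoring would be the usual objection, but your script applies one rule to everything.

Successive depositions do make me pause, since neighbouring layers that order before they intermix can lock in a structure that one layer wouldn't adopt. This is probably why PS cylinders lie flat in two 80 nm coats yet stand in one 160 nm coat. If that applied, you would be replicating a different kind of film from your standard.

However, it takes two layers that each form domains. Your first pass is a random copolymer, which forms none and simply provides the neutral substrate. All the block copolymer arrives together, so yours is an ordinary single coat.

Replicate in the normal way. Prepare six wafers independently, take five scattered images from each, and compare with the standard using one mean per wafer.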